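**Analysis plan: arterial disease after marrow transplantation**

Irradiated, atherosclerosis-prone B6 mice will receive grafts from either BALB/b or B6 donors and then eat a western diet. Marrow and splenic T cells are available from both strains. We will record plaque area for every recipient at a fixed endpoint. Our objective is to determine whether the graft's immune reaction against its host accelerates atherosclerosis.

The primary contrast will be BALB/b marrow with versus without BALB/b T cells. Comparing across donors could make harm look protective, because grafts supply plaque macrophages and inherited BALB resistance can apparently outweigh alloreactivity.

For each donor, we will calculate D as mean plaque area with T cells minus the mean without them. The B6 pair serves only to check that the effect requires a mismatch. We expect positive D(BALB/b) and near-zero D(B6), and will test the donor-by-T-cell interaction. Because published findings vary, we will check the donor effect by comparing our marrow-only groups.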